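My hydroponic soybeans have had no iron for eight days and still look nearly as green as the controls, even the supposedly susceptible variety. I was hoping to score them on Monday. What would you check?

My best bet is that they are still living on stored iron. Soybean cotyledons carry a good supply, pretreatment in complete solution adds more, and symptoms often take 10 to 14 days. Look only at the newest expanding trifoliate, since older leaves stay green. If it is paler than the same leaf on the controls, by eye or SPAD meter, the treatment is probably just starting to work.

Next I would suspect iron getting in. Unrinsed roots, germination medium, reused foam and shared airstones all carry it over. Check today that the micronutrient stock contains no iron and that nobody is topping up with tap water. If in doubt, rinse the roots and move the plants to clean tubs of fresh solution made with deionised water.

Then measure the pH. Soybeans can acidify the solution, especially with ammonium present, and below about 5.5 traces of iron become much more available. Use nitrate as the nitrogen source if so. Also check that they are making new leaves, because cold or dimly lit plants need little iron. Aim for about 25°C and good light.

Bear in mind that susceptibility is usually rated on calcareous soil, where iron is present but hard to obtain. Omitting it completely can hide varietal differences, because efficient plants have nothing to take up either.

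For Monday, renew the solution now and, if the cotyledons are still green, remove them from every plant, controls included. Take a score, but treat it as provisional unless the susceptible variety is clearly yellow, and repeat it three and seven days later. I would avoid adding bicarbonate midway just to meet the date, as it changes what you are testing.

If nothing shows by about day 18, restart with little or no iron before treatment. To rank varieties, try about 2 µM Fe-EDDHA with 5 to 10 mM sodium bicarbonate, testing it first on known tolerant and susceptible checks.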